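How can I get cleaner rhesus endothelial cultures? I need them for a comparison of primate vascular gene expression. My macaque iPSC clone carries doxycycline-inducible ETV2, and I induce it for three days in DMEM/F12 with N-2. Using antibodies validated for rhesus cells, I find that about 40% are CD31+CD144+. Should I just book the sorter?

Your N-2 supplement stands out because it contains insulin, which lowers purity when human stem cells are converted with ETV2. Changing medium might spare you the sort. Seed 100,000–300,000 cells/cm² so wells are almost confluent the next morning, then give three days of unsupplemented DMEM/F12 plus 1 µg/mL doxycycline. You will lose cells, but you can regrow the survivors in endothelial medium. Even human results vary among labs, and macaque cells may differ, so compare double-positive fractions and yields in matched wells with and without N-2.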